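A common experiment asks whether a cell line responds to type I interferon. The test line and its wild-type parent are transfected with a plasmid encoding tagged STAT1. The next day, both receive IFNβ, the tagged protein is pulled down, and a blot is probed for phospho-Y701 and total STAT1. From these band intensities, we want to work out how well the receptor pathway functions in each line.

Start with what produces the band. Let R be phospho-Y701 divided by total STAT1 in a lane. Untreated cells give R = B, the background. Treated cells give roughly R = B + S, where S is the response to added interferon. Therefore:

Fold induction = R(treated) / R(untreated) ≈ 1 + S/B.

Reading the treated band alone assumes that B is negligible. Yet B can come from interferon secreted after DNA transfection, and also from STAT1 overexpression itself, which can cause Y701 phosphorylation without IFNAR1. A large B pushes induction toward one and gives a convincing band even when S is zero. The pull-down retains B because the tagged protein carries it.

The procedure follows from these terms.

1. To keep B small, use endogenous STAT1 in untransfected cells if possible.
2. If the tag is necessary, measure B. Run each line untreated and treated, including an IFNAR1 knockout, in which S is zero. Include untransfected and empty-vector controls.
3. Titrate the plasmid toward endogenous expression, seeking little knockout signal and a clear wild-type response.
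4. Blot input lysates and score tagged and endogenous STAT1 separately. The endogenous protein can acquire background in transfected wild-type cultures too.
5. Calculate fold induction. It should be well above one in wild type and near one in the knockout before you judge the test line.
6. Trace any remaining B. Signal that appears with empty vector and disappears in knockouts suggests secreted interferon. Signal that grows with STAT1 dose and survives in knockouts suggests overexpression.

Nothing in this derivation predicts the size of B. In some systems, transfected STAT1 is unphosphorylated at rest and reports defects faithfully, and the reason labs differ is unknown. Evidence for receptor-independent background is limited, and lowering expression is an untested remedy, so let a pilot decide.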